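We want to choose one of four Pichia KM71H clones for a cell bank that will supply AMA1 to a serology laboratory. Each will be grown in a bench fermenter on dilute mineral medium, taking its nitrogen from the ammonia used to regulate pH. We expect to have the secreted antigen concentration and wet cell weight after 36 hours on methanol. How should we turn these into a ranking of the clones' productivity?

Start from what the final measurement contains:

Antigen at harvest = total secreted − total destroyed.

Dividing by biomass ranks secretion reliably only when the last term is small. For AMA1 in these cultures, proteolysis can set in suddenly and make that term equal to everything secreted. Your best producer could score zero.

One measurement cannot fix two unknowns, so run a pilot with reducing gels and ammonium assays every few hours. A band that rises and vanishes reveals destruction. Prior ammonium exhaustion favors nitrogen shortage as the trigger, while ample ammonium argues against it.

If loss occurs, the ranking needs better conditions. First try 5 g/L ammonium chloride from inoculation, alongside no addition and 5.5 g/L sodium chloride. Provided the untreated culture fails again, rescue by the ammonium salt alone implicates ammonium, rescue by both suggests ionic strength, and rescue by neither suggests another cause. The test is needed because the supplement is known to work only within a package that includes one-fifth salts, reduced copper and cobalt, and brief induction.

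Once product persists, compare all four clones under those conditions and bank the one giving the most intact antigen per gram of cells.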